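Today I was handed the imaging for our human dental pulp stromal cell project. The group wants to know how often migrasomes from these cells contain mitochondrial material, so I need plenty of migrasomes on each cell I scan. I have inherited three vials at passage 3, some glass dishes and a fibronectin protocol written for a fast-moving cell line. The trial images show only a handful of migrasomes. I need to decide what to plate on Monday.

Do I actually need these cells to travel? I need migrasomes, and nothing in the question requires a trail. Marrow stromal cells can make them on the spot when an edge recoils, and pulp cells might too. The inherited protocol ignores that possibility, and adjusting its fibronectin dose would never tell me whether another surface is better.

I'll lead with poly-L-lysine, which probably holds fibres down more securely. Its advantage rests on sparse evidence from marrow cells, so I'll run fibronectin in parallel. Both go on at 5 µg/cm². With 1.5 cm² of glass and 0.25 mL, I need 5 × 1.5 ÷ 0.25 = 30 µg/mL.

I'll seed thinly, fix with paraformaldehyde after 24 hours and scan right around each cell using fluorescent wheat germ agglutinin, with a TSPAN4 check on a subset. I want over 50 cells per surface in each of three independent platings, and I'll keep whichever surface repeatedly gives the higher median. I'll also keep the mitochondrial scores separate by coating, in case the surface affects cargo.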